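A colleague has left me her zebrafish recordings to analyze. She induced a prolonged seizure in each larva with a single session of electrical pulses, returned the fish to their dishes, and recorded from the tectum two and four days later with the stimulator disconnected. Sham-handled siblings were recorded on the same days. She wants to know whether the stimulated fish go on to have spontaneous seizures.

Could the trigger still have been acting during these recordings? Had she injected kainate, I would need head drug levels from those days, because larvae can hold on to most of it that long. But she used current, which stopped when the session ended and left no convulsant to clear. A tissue assay would add nothing. I'll blind the files, apply fixed event criteria, and compare seizure rates per larva with the shams at each age. If recurrent seizures are there, I'll call them spontaneous over the period she observed.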